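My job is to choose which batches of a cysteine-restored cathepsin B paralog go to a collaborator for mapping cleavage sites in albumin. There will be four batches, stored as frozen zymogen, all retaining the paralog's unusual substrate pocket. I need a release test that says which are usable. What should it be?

My collaborator needs only cutting, whereas the customary inhibitor and probe checks also need normal ligand binding. Adding a hurdle loses good candidates. Yeast mutants can correctly repair a nutritional gene and still, for reasons unknown, fail the growth test meant to reveal it. Binding would be my growth test, and I might discard four sound batches.

On the limited evidence available, a restored paralog can be active yet resist E-64, stay unlabeled by DCG-04 and swiftly digest itself.

I will activate an aliquot of each alongside identically prepared inactive parent, using pepsin beads at room temperature and sampling within five minutes. Then I will add 10 µM pepstatin A, spin, and immediately test Z-Phe-Arg-AMC and albumin. Batches pass if they reproducibly cleave while the processed parent and pepsin-only mock do not, however weak their inhibition.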